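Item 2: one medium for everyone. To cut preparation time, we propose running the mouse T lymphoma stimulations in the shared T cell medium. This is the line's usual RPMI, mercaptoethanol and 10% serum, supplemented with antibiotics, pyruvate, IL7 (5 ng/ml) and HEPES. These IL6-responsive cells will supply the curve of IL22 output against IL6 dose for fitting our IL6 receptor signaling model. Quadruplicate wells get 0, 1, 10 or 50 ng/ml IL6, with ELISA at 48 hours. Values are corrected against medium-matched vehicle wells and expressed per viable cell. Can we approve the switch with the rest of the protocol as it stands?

The base medium, mercaptoethanol and serum concentration are what the line already uses. Pyruvate, HEPES and routine antibiotics could alter growth slightly, but they are constant across doses, and expressing output per viable cell accounts for much of that effect.

Does IL7 belong in the same category of supplements? It is a signaling cytokine, and 5 ng/ml is an active dose for cells bearing its receptor. It acts through JAK1 and JAK3, chiefly on STAT5, while IL6 uses JAK1 to activate STAT3, a major driver of IL22. STAT5 can alter transcription at STAT3 targets and induce feedback inhibitors of cytokine signaling. T lymphoma lines vary in their IL7 responsiveness, and nothing stated shows that this one is insensitive.

Would the matched vehicle wells remove its influence? They would if IL7 added the same amount of IL22 at every IL6 dose. However, it could do nothing alone and still amplify or dampen the response to IL6, perhaps differently at 1 ng/ml than at 50 ng/ml. The vehicle wells would then look normal while the curve changed in height or midpoint. Viable cell counts would not correct altered signaling within each cell, and quadruplicates would simply reproduce the altered curve.

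That interaction is a risk, not a certainty, but it bears directly on the purpose of the experiment. A model of IL6 receptor signaling would absorb any IL7 contribution into its IL6 parameters, and with only four doses it could still fit convincingly. Showing that the media are equivalent would require a second dose curve, which is more work than leaving out one ingredient.

Do not approve the switch as written. Prepare the shared medium without IL7, use that for the lymphoma stimulations, and let those who need IL7 add it to their own aliquots. The rest of the protocol can stay as it is.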